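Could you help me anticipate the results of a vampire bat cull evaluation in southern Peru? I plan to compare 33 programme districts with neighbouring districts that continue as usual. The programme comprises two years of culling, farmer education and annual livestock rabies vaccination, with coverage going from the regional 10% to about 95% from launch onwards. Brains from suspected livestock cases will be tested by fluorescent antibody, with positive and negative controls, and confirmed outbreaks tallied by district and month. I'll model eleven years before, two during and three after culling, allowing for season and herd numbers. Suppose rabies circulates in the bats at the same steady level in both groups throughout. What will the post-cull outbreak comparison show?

Follow the virus from a bat's saliva to your tally. On any night it is equally likely to be in a feeding bat in either group of districts. In a comparison district, it enters an unvaccinated animal nine times out of ten, and may reach a nerve, travel to the brain over weeks and cause a death that gets investigated. In a programme district, it usually meets vaccine-induced antibody and is stopped near the wound. That animal stays healthy and its brain is never submitted. Because vaccination continues, this remains true after culling ends.

The effect is large. The unvaccinated share falls from 90% to 5%, an eighteenfold difference. Even if the vaccine protects only roughly 90% of recipients, the susceptible share is about 15% against 91%, a sixfold difference. Outbreaks may fall less than individual cases, since one death can define an outbreak and unvaccinated animals may cluster in particular herds.

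Farmer education pushes the other way, because an infected brain is more likely to be collected while its antigen is still detectable. However, reporting would have to improve roughly sixfold or more to cancel the fall in cases. That would take very poor baseline reporting and an exceptional response, so a partial offset is more likely.

Expect markedly fewer confirmed outbreaks in programme districts after the cull, plausibly severalfold fewer, even though rabies in bats is unchanged. The drop should begin within months of launch and persist. Adjusting for season, herd numbers and the eleven baseline years won't separate culling from vaccination, because they start together in the same places. You could credit the programme with protecting livestock, but crediting the cull would be mistaken. To isolate culling, compare districts with the same vaccination and education, with and without culls, or measure infection in the bats directly.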